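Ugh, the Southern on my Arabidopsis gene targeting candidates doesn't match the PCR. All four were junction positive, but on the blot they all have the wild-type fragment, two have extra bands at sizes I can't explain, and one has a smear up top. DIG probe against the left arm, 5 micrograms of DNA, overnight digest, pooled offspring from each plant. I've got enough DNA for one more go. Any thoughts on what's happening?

My best bet is donor integrated elsewhere, which your arm probe also detects. Wild-type bands are expected in pooled offspring of heterozygotes, so what matters is whether the predicted targeted band appears.

1. Extra bands suggest random insertions or ectopic targeting, where the donor copies flanking sequence and lands elsewhere, still giving a positive junction PCR.
2. The high smear suggests incomplete digestion. Reprecipitate that DNA and use a methylation-insensitive enzyme, adding more midway.

Before spending DNA, strip the membrane (0.2 M NaOH, 0.1% SDS, 37°C, twice for 15 minutes) and reprobe outside the arms. Bands that vanish are donor copies. Then PCR about 24 individual offspring per line for both junctions and the wild-type allele. Save your last blot for junction positives lacking wild type. If there are none, suspect ectopic events, unless homozygotes are lethal.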